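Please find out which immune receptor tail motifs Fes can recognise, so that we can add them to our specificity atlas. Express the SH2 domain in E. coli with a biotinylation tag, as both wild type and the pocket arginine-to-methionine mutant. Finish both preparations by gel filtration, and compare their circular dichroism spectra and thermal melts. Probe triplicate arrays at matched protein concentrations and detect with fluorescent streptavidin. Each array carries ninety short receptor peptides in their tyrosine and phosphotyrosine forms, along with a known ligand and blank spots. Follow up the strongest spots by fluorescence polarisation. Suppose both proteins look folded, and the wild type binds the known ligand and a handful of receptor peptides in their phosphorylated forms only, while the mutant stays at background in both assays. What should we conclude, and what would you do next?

The pattern looks like ordinary SH2 recognition, but I want to be sure nothing else in the assay could produce it. Phosphate adds negative charge as well as a docking site, so a basic patch might favour phosphopeptides indiscriminately. Yet only a handful of ninety bind, and changing the pocket arginine abolishes binding, which makes general attraction unlikely. That substitution could also destabilise the domain, but the spectra and melts argue against a mutant that is silent through unfolding.

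Streptavidin can cluster biotinylated protein, and densely spotted peptide could then make weak binding look strong. Polarisation in solution needs neither streptavidin nor a surface, so it answers that for the hits I followed up, while gel filtration makes aggregates an unlikely cause. The fluorophore could itself stick to protein, but I would then expect signal from the mutant too. Direct binding of streptavidin or the tag to a peptide would likewise show on the mutant arrays. Poor biotinylation might hide the mutant on an array, though it could not explain its silence in polarisation.

What remains is a risk of overreading. An isolated domain lacks its neighbouring kinase domain, and short synthetic peptides arrive already phosphorylated and fully exposed. A blank spot therefore does not exclude recognition by whole Fes, and a bright one does not establish recruitment in a cell. A specificity atlas needs neither claim.

I conclude, with good confidence, that the Fes SH2 domain binds these motifs directly in vitro, through its canonical pocket and only when they are phosphorylated. Next I would enter them in the atlas on those terms, with no further experiments, recording which were confirmed in solution and listing the remaining peptides as array-only hits or as not detected.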